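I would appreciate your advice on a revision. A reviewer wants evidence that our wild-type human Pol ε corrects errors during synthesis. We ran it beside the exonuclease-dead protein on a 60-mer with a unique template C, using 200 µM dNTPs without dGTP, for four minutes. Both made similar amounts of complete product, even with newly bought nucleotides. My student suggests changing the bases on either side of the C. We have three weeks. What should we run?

Replace the C itself. Normal Pol ε tends to insert A there and carry on, giving roughly the read-through of an enzyme without proofreading. New neighbours should lower that only slightly.

In week one, order templates whose unique base is A, G or T. While waiting, confirm that your wild type trims a mismatched primer without dNTPs, and equalise the two proteins by synthesis with all four nucleotides.

In week two, run each template without the complementary dNTP, holding the others at 200 µM. Provide a several-hundredfold molar excess of primed DNA so that enzyme seldom revisits a stalled strand. Quench aliquots each minute for four minutes at 37 °C. Divide complete product by complete plus stalled product, multiply by 100 and average if the values are stable. An upward drift calls for less enzyme or time.

In week three, replicate. Lower bypass by wild type is the evidence your reviewer wants. Include C throughout to check the pattern yourself, since it rests on few sequence contexts and has not held uniformly across labs.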